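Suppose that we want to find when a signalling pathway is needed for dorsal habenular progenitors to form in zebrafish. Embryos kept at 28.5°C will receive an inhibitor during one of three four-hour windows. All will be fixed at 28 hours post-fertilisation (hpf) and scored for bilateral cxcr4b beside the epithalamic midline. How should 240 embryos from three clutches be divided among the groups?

Allocation depends on what a positive embryo means, and here that rests on one gene being exclusive to one tissue at an early age. Exclusivity often changes during development, so activity in a neighbour gets assigned to the tissue of interest. In the worm C. elegans, promoters described as specific to the excretory cell are also active elsewhere in embryos. A rescue credited to that cell could thus come from other tissues.

The neighbour in our case is the pineal, whose projection neurons produce most of the bilateral cxcr4b at 28 hpf. Habenular expression is then undetectable or limited to a few cells on the left. A pulse could prevent progenitor formation yet spare the patches, and we would dismiss the very window we were seeking. Extra replicates would only repeat the error.

The embryos should therefore be divided between two later ages. Three windows and a vehicle control, across three clutches and two ages, allow ten embryos per group. At about 36 hpf, outline the pineal in counterstained confocal sections and score cxcr4b in each flanking habenula, allowing for any drug-induced delay and requiring essentially all controls to be positive. At 48 hpf, confirm with habenular brn3a, excluding the adjacent tectum.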